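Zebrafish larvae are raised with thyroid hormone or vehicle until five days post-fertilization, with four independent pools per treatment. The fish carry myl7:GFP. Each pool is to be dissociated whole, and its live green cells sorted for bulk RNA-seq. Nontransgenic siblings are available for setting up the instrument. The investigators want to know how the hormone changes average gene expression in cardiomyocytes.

A library contains RNA from every cell in the tube. For any gene, measured expression is therefore (1 − f)T + fC, where T is expression in the target cells, C is expression in other cells, and f is those other cells' share of the RNA.

Two things can raise f. One is sorting error, including doublets and autofluorescent cells, which ordinary gates control. The other is true reporter expression in unwanted cell types, which those gates cannot control. That happens with mpeg1.1:GFP in whole larvae of this age: metaphocytes, dendritic-like cells, NK-like cells and neutrophils express *mpeg1.1*, so macrophage identity needs separate evidence.

Here the reporter is driven by *myl7*, a well-established marker specific to heart muscle. The cells that make GFP are the cells under study. Only sorting error remains, so a conventional single-color sort makes f small and the measurement approximates T. The work can proceed as usual.

1. Dissociate all pools identically, alternating hormone and vehicle samples. Allow plenty of larvae, because cardiomyocytes are scarce.
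2. Filter each suspension, keep it cold and add a viability dye.
3. Run the nontransgenic siblings to locate background and autofluorescence.
4. Gate live, non-autofluorescent, GFP-positive singlets, using a wide nozzle and low pressure. Keep these settings for every pool.
5. Reanalyze a test aliquot sorted into buffer. Because GFP identifies the target here, the green percentage is a fair estimate of purity.
6. Collect similar cell numbers into lysis buffer, check RNA quality and prepare the libraries in one batch.
7. Sequence, count reads per gene and confirm that replicates agree.
8. Test hormone against vehicle with a standard count model, treating each pool as one replicate and controlling the false discovery rate.

The resulting differences can be reported as changes in average cardiomyocyte expression, with no need for a second reporter.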